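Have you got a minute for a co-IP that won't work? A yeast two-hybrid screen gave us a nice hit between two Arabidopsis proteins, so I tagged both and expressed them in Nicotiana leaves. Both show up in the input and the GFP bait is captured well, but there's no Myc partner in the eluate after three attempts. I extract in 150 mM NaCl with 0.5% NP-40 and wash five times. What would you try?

My best bet is a weak or transient interaction that falls apart during five washes. Use concentrated extract, drop NP-40 to 0.1 to 0.2%, bind for an hour at 4 °C and wash three times quickly. Include protease inhibitors, 10% glycerol, 2 to 5 mM DTT and 2% PVPP to protect against leaf proteases and phenolics. Run a GFP-only control alongside, since background will rise.

In the same experiment, vacuum-infiltrate some tissue with 1% formaldehyde for 10 minutes and quench with 125 mM glycine. If only that sample works, the complex forms but doesn't survive extraction.

Next I'd suspect the tags. Move them to the ends that carried the yeast fusions and try pulling on Myc. Also check that your captured bait is full length, because cleaved GFP binds the beads perfectly well.

The proteins may also never meet, which a quick confocal look with an mCherry-tagged partner will help settle. If they colocalise, consider whether binding needs a stimulus, or whether your yeast clone was a fragment exposing a site that is hidden in the full protein.

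If all that fails, try split luciferase in leaves, with a related non-binding protein as a control. Should that be negative too, retest the yeast pair against empty vectors before investing more.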